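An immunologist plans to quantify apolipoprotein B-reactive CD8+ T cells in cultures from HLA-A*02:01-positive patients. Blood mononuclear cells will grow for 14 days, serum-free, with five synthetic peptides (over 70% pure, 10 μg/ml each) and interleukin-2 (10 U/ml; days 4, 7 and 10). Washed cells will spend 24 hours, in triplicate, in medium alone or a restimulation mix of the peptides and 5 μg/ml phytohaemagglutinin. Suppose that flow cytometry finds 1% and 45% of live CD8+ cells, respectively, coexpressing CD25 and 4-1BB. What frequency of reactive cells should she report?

Let's start with what differs between our two sets of wells. One gets medium alone, and the other gets the peptides plus phytohaemagglutinin. We would like to subtract 1% from 45% and call 44% of the CD8+ cells reactive to apolipoprotein B, but that works only if the peptides are the sole reason for activation.

Phytohaemagglutinin is a lectin that cross-links surface glycoproteins, including the T cell receptor complex, regardless of antigen specificity. At 5 μg/ml we have a standard mitogenic dose, and 24 hours is ample time to induce both CD25 and 4-1BB. For us to ignore it, it would have to activate only a few percent of the cells, whereas it can readily activate tens of percent. We could therefore see 45% with no peptide-specific cells at all. Fourteen days of expansion may well have enriched real responders, but we cannot pick them out. The 1% background tells us only that the cultures were fairly quiet before restimulation.

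We might also wonder about peptides that are only 70% or so pure, since synthesis by-products can occasionally elicit their own responses. That is a much smaller concern here, and we can address it by confirming any response with purified peptide.

So she should report no antigen-specific frequency from these data, because the 44-point increase measures activation by a mitogen-containing mix. We need to restimulate with peptides alone, subtract a matched vehicle or irrelevant HLA-A*02:01-binding peptide control, and keep phytohaemagglutinin in separate positive-control wells. Subtracting a phytohaemagglutinin-only well would not rescue the design, since specific cells respond to the lectin too. We should expect the corrected figure to be well below 44%, and describe it as the frequency after 14 days of expansion, which is not the frequency in blood.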